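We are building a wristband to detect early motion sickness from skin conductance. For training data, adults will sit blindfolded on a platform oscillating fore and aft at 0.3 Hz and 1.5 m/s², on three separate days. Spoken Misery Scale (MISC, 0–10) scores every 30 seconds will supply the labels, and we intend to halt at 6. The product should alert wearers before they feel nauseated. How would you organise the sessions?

First reconsider your endpoint. Although 6 is described as mild nausea, it leaves no dependable margin on this kind of ride. Across repeated visits, expect around one volunteer in four to retch or vomit at some point within half a minute of giving that score. That figure applies to young, mostly male, somewhat susceptible adults, so yours could differ.

1. Prepare for vomiting. Name it during consent, put a bag within reach of the free hand, and keep cleaning materials beside the platform. The frequency per session is not well known, so if you halt at 6, allow cleanup time for a quarter of bookings.

2. Try an earlier finish. End motion at the first score of 5 or higher, or 4 if you want more caution. You lose nausea labels, but your detector mainly needs the symptoms that precede them.

3. Train the scale. Explain that the first mild nausea already counts as 6, and give everyone a stop switch that they can use at any score.

4. Ask for a yes or no about nausea with every rating, and halt on a yes. Neither this question nor the lower cutoff has been shown to prevent vomiting, so the bags stay.

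5. Stay alert when scores level off, because a jump can follow. Do not extend a recording on the strength of an Oman sickness model forecast. That model always flattens under constant motion and cannot anticipate such a jump.

6. In the pilot, observe each person for five minutes after stopping. Then ask when any nausea began and how strong it was when motion ended. If it was already strong or had long gone unreported, repeat the training and review that person's labels. If retching came seconds after the first mild nausea, try a lower cutoff.

For your wristband, pilot a halt at 5 or higher or the first yes, whichever comes sooner.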